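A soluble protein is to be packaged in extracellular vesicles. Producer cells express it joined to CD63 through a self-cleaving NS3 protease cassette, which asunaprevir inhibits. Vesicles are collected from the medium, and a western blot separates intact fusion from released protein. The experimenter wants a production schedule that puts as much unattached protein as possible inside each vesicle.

A hasty schedule of inhibiting, purifying and warming mistakes tethered cargo for cargo that can be released later. Free luminal cargo requires sorting, then cutting. Cutting stalls after isolation, even through 72 hours of warming, so free cargo equals cargo loaded times the fraction cut by isolation. Asunaprevir drives that second factor toward zero. Omitting it need not ruin the first, because cleavage appears slow enough for some intact fusion to reach forming vesicles. Therefore, produce without asunaprevir. The evidence is narrow, so compare free cargo per particle against a small inhibited culture.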